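A β-galactosidase fusion is meant to report how strongly a bacterial promoter responds. With oxidants it can understate the response, probably because they also inactivate the enzyme or hinder its synthesis. Survival and solvent controls miss this. Any reporter made by treated cells is open to such interference.

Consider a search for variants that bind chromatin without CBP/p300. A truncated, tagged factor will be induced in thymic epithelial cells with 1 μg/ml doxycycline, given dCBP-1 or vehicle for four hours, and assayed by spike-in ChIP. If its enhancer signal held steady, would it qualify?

The drug again acts on the cells that build the readout, so signal reflects supply as well as behaviour. The tagged variant corresponds to the enzyme, but the likely error is upward: on limited evidence, even brief CBP/p300 degradation can increase transgene expression. A variant that binds less well could therefore be wrongly selected as independent.

Steady signal at equal inducer doses cannot qualify it, because spike-ins do not correct for protein abundance. Quantify the nuclear variant by immunoblot in both arms. If levels differ, titrate doxycycline under degrader to match vehicle, separately for every variant line, since required doses can differ twentyfold. Accept a variant only if occupancy persists with protein matched and depletion verified in the same batch.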